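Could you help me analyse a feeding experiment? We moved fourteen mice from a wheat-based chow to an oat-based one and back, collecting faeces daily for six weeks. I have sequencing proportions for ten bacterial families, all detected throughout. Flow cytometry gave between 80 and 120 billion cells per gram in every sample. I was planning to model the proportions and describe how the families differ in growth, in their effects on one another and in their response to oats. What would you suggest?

Your plan to model the proportions is sound. I would hesitate if total load had varied enough to give a variance near 1 or higher after division by its mean. In that situation, growth estimates from relative and absolute Lotka-Volterra fits can part company entirely, even while interactions and treatment effects remain useful. Your cell counts limit that variance to about 0.04, so go ahead with the standard log-ratio fit, growth included.

1. Replace each proportion p with (p + 0.001)/1.01, which is the smoothing for ten families.
2. Take the family whose daily change in log proportion varies least as your denominator.
3. Fit each log-ratio's daily change against the previous day's proportions and an oat indicator by ridge regression. Choose separate penalties for growth, interactions and diet by leaving out entire mice.
4. Confirm that forecasts for omitted mice beat carrying their composition forward unchanged.

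Present the coefficients as differences between families, with diet effects stated against whichever family was steadiest on oats. You do not need an additional fit to absolute counts.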